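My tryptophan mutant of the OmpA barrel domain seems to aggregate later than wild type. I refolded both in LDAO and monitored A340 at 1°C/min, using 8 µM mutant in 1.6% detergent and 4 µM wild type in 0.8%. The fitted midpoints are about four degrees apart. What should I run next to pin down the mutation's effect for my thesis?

Try reproducing the shift with wild type alone. Equal ratios can give unequal midpoints: the mutant's doubled detergent may more than offset its doubled protein, despite micelles already vastly outnumbering barrels.

Scan 4, 8 and 20 µM wild type in 0.8% LDAO. Separately, scan 2, 4, 8 and 16 µM with 0.2% LDAO per micromolar. Midpoints may move downward in the first series but upward in the second, though few data support predictions across barrels. Credit the mutation only with whatever difference remains when both proteins share both concentrations at 1°C/min.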